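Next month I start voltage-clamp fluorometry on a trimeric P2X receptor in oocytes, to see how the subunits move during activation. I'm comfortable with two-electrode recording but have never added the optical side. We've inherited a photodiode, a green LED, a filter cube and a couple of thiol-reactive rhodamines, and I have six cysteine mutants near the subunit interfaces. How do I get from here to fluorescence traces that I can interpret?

Start by finding one mutant that labels, gates normally and gives a reproducible fluorescence change with ATP. If possible, debug the rig first with Shaker A359C, which gives a robust voltage-driven rhodamine signal.

1. Check the optics. For tetramethylrhodamine, you want excitation around 535 nm, a dichroic near 565 nm and emission around 575 to 640 nm. Use a high numerical aperture objective, a stable LED driver and a darkened cage.
2. Inject roughly 10 to 50 ng of cRNA and allow two to four days. Include wild-type and uninjected oocytes in every batch.
3. Label with 10 µM dye for 30 minutes on ice for a maleimide, or about one to five minutes for an MTS reagent, then wash well. Avoid reducing agents, which threaten the native disulfides and remove MTS labels.
4. Focus on the dark animal pole, where autofluorescence is lowest. Hold at −60 mV, filter fluorescence near 100 Hz and sample at 1 kHz. Use low light, only during sweeps, and record enough baseline to correct for bleaching.
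5. Apply saturating ATP, allow full recovery and average repeats. Changes of around 1% are usable. Buffer switches and labeled wild type should give flat fluorescence, and a competitive antagonist, if available, should block the ATP response.
6. For responders, compare current dose-response curves before and after labeling, then overlay current and fluorescence kinetics. Signals may track binding, opening or desensitization, though slow perfusion can blur these together.

If you get current but no optical change, try the other rhodamine, then neighboring positions. For high background, block native thiols with a nonfluorescent maleimide before the receptors reach the surface.

Each trimer carries up to three dyes, so a change could reflect either their local environment or rhodamines quenching each other. To tell which, repeat with sparse labeling. An environmental signal should keep roughly the same fractional size after background subtraction, while quenching between dyes should fade.

Even then, dimming need not mean that subunits move together. Short-tethered rhodamines need freedom to align into dark stacked pairs, so a tight interface may quench more as it loosens. Treat the signal as a state marker until you have a separate measure of distance. With polarizers, that could be anisotropy, which falls as closer dyes exchange more energy (homo-FRET), checked against sparse labeling and lifetimes.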